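Antibody staining for glucocerebrosidase is meant to show how much of this enzyme a tissue holds. In one inherited dementia, the cortex loses the mature enzyme while an unfinished form builds up, so an antibody that binds both can report little change. More generally, a detector that accepts two things lets a gain in one conceal a loss in the other.

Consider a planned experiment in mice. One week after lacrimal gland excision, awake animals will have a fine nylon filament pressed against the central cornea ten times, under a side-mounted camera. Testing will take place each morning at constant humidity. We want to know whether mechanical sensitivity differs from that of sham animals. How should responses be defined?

An observer who accepts any blink is such a detector, because responses to a stimulus arriving and to its ending may change independently. Blinks under pressure correspond to mature enzyme, and blinks on withdrawal to the form that fills the gap. In rats at one week, the gap can be overfilled: pressure blinks fall, yet release blinks lift the combined score above sham, suggesting hypersensitivity. Why release blinks occur is unknown, so in mice this is only a suspicion.

Testing it needs no second detector, since the same video shows both responses. Choose a force at which controls answer about half the presses. Pilot a one-second hold and a half-second release window, checking against equally long unstimulated periods for spontaneous blinks. By when closure begins, classify each application as pressure only, release only, both or neither. Take pressure only plus both as the sensitivity score, and give release-only and combined percentages beside it. If the pressure score falls while the combined score rises, report reduced pressure responses with increased release blinking.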